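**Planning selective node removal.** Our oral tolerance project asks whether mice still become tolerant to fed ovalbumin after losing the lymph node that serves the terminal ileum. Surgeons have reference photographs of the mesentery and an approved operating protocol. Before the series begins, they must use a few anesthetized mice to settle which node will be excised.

1. Obtain Chinese calligraphy ink, because it stays local and reaches the node within seconds. India ink and graphite look similar but leave nodes unmarked.
2. Avoid 2% Evans or Chicago blue, since their wide spread could make you excise the wrong node.
3. Inject 10 µl under the ileal serosa, looking for a small pocket, which shows you missed the lumen.
4. Require a compact deposit and a blackened vessel and node within a minute, or change inks, because experience covers only one brand.
5. Photograph that node so every surgeon removes the same one.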